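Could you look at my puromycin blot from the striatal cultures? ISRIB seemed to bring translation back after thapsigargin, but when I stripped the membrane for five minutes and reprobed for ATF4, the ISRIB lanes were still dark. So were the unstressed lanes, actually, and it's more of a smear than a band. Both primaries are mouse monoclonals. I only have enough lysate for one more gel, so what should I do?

From your description, you're almost certainly seeing leftover puromycin signal. Five minutes of stripping probably left anti-puromycin antibody behind, and your anti-mouse secondary found it again. That explains both the smear and the dark unstressed and ISRIB lanes, where translation was highest. Your rescue result may well be fine, but this blot tells you nothing about ATF4 yet.

Before using any lysate, work with the old membrane:

- Reblock, add only anti-mouse secondary, and image at the same exposure. If the smear returns, you've confirmed carryover.
- Strip in 62.5 mM Tris pH 6.8, 2% SDS and 100 mM β-mercaptoethanol for 30 minutes at 50°C in a hood. Wash thoroughly, reblock and repeat the secondary-only check.
- Reprobe with a rabbit ATF4 antibody and a cross-adsorbed anti-rabbit secondary, which will ignore residual mouse antibody. Harsh stripping loses protein, so a blank result is inconclusive.

If that gives a clean band, you can save your lysate. Otherwise, give ATF4 first use of the last gel:

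- Load 20 to 30 µg per lane if you have it, plus a positive control from any thapsigargin-treated cell line. Test the antibody on that control beforehand.
- Image a total protein stain for normalization.
- Probe for ATF4 overnight at 4°C. Your mouse monoclonal is fine on a fresh membrane, because puromycin in the lysate won't interfere.

Expect a band near 50 kDa that is faint in unstressed cells and strong with thapsigargin. Avoid tubulin or actin in the same channel, since both run close by. If a crisp ATF4 band persists with ISRIB, that could be real, as cortical neurons can keep ATF4 high while translation partly recovers. That may not hold in your striatal cells, so check in the next culture with lower thapsigargin doses and a PERK inhibitor control to show that ATF4 can be suppressed.

In future, probe ATF4 first and puromycin last, or use rabbit and mouse primaries in separate fluorescent channels.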